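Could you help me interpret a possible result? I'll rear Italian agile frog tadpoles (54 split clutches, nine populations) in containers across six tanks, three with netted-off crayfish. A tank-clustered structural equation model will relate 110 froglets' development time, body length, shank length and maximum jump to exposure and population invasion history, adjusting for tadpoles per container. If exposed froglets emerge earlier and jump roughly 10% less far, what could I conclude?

Froglets share clutches and populations as well as tanks, so the choice of clustering variable deserves a thought. However, splitting clutches puts the same families and populations in both treatments, so their differences largely cancel from the exposure comparison. Exposure is applied to tanks, making tank the appropriate choice, and choosing another would change the standard errors without moving the estimates. With three tanks per treatment, use small-sample intervals and show the tank means.

If those means separate consistently, you could conclude that non-contact exposure to crayfish brings metamorphosis forward and carries a roughly 10% cost in jumping distance. Your model's paths will indicate whether smaller bodies or shorter shanks plausibly link the two.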